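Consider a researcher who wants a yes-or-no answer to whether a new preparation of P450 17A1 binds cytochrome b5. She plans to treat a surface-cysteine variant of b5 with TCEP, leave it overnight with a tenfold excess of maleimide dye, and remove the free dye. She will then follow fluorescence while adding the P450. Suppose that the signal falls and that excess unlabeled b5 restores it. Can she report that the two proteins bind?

She can. The standard of characterization that a fluorescent probe needs is set by the conclusion drawn from it.

Overnight maleimide labeling causes trouble when an argument rests on the position of the dye. An engineered cysteine can remain tied up in a disulfide dimer after TCEP treatment, as happens in b5 T70C, while the dye attaches to lysines and the amino terminus. Someone measuring a distance or assigning a contact surface would therefore reduce with 10 mM DTT, desalt, verify monomer on a nonreducing gel, label briefly and map the peptides.

Here, however, the only question is whether binding occurs. Cytochrome b5 labeled on its amino groups still reports binding to P450 17A1, and reversal by unlabeled b5 shows that the unmodified protein competes for the enzyme. That reasoning holds wherever the dye sits, so a peptide map would not alter the answer.

She should keep her overnight protocol, describe the probe simply as dye-labeled b5, and report the binding without mapping the label.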